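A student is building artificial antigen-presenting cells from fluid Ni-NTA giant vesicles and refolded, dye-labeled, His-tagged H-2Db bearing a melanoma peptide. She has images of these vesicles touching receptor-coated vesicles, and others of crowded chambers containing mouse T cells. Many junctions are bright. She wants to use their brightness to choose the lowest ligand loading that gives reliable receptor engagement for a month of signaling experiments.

**What must she measure before choosing a loading?**

She needs the enrichment that each candidate loading produces without receptor. Class I peptide-MHC made this way can join vesicles and collect between them, although many similarly anchored proteins do not. Choosing by brightness could therefore select for self-adhesion.

She should image each protein alone, starting with 1.25–2.5 pmol per roughly 1.6 µg lipid in 200 µl, incubated for 30 minutes, and then cover her intended range. CD2 alone provides a negative control, while CD2 vesicles mixed with CD58 vesicles provide a positive one.

**How does she turn the vesicle images into a fair comparison?**

She calculates R = I(contact) / [I(free A) + I(free B)] from background-subtracted mean intensities, where the free regions are the parts of each vesicle that touch nothing. Two equal coats look twice as bright simply by overlapping, which corresponds to R = 1. A lipid dye should remain near that value, and a higher protein value without receptor indicates self-binding. She should compare means from at least three preparations.

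In mixtures, the populations need different labels, with a lipid dye standing in if the receptor cannot be labeled. She then scores ligand–ligand and ligand–receptor junctions separately, since pooling them credits the receptor with contacts it never made.

**What shows that the chosen loading works with T cells?**

She records existing patches before adding cells, and dilutes the vesicles if she needs even coats. At a cell contact, she divides by that single vesicle's free-membrane intensity, leaving out its junctions with other vesicles. A weaker peptide on H-2Db should give less enrichment and less ZAP70 recruitment. A batch that passes is usable even if it binds itself.

Self-binding is documented by one laboratory and should not be assumed for sparse coats or living membranes. If its cause matters, she can compare freshly size-excluded and mostly unlabeled protein across densities.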